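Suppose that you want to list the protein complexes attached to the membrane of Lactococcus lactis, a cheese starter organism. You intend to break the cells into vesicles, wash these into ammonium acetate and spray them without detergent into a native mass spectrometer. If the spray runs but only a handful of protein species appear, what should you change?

Check whether the wash has left the sample free of glycerol. Removing it is customary, but E. coli vesicles give markedly more detectable protein species when it is present, using in-source activation alone. The benefit is unproven in Lactococcus, so take the E. coli recipe as your first remedy. After the last wash, adjust the sample to 5% (v/v) glycerol, 500 mM ammonium acetate and about 300 μg/mL protein. Respray without touching the instrument settings, and count species against the earlier spectrum. If the count rises, include glycerol in every subsequent preparation.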